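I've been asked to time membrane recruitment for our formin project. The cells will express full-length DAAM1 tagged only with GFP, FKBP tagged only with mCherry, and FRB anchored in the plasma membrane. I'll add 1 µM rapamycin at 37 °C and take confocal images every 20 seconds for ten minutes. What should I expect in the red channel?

I'm counting on a protein reaching its destination just because it has the right tag. That can fail when something about the cargo stops the journey. One NADPH sensor, for example, stays out of mitochondria despite its targeting peptide when its linker is long, for unknown reasons.

The danger here would be cargo tied to the cytoskeleton. FKBP-tagged DAAM1 hardly moves in rapamycin, apparently because actin holds it, and needs a latrunculin A pulse followed by washout into rapamycin.

But which molecule carries my FKBP? Only mCherry, which diffuses freely. DAAM1 can stay on actin without holding it back. With a working anchor, I expect red signal at the membrane within about four minutes. I'll record a baseline, add rapamycin alone, and plot membrane intensity over cytoplasmic intensity.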